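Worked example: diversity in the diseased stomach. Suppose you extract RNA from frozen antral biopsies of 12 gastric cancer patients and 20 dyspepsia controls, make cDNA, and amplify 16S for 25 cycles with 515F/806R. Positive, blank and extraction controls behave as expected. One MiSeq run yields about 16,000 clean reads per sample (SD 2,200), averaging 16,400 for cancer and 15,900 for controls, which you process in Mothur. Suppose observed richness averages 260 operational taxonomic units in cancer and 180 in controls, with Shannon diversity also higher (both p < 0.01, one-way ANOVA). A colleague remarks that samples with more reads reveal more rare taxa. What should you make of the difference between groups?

The figures to compare are 16,400 and 15,900 reads. Observed richness does rise with sequencing depth, and the cancer samples have slightly more reads, so any bias would favour the reported result. However, their advantage is only 500 reads, or about 3%, while their richness is higher by 80 operational taxonomic units (OTUs), or about 44%.

We can put a generous ceiling on what those reads could contribute. If richness grew in direct proportion to depth, 3% more reads would take the controls from 180 to about 186 OTUs. Real accumulation curves flatten, because most additional reads belong to taxa already seen, so the likely gain is smaller, roughly one to three OTUs. To explain the whole gap, about one in six of the extra reads would have to reveal a new taxon, when the first 15,900 yielded only about one per 90 reads.

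Nor does the variation between samples help that explanation. An SD of 2,200 reads is modest, and with such similar group means it mainly adds a little scatter within each group. Shannon diversity also depends largely on the proportions of the commoner taxa and barely responds to a few hundred extra reads at this depth, yet it too is higher in cancer. Subsampling to a common depth in Mothur would trim the counts in both groups and leave the contrast much as it is.

Your colleague's principle is correct, but it cannot account for this result. You can report that the antral communities of these cancer patients, as profiled from 16S rRNA, are richer and more diverse than those of the dyspepsia controls, averaging 260 versus 180 OTUs at comparable sequencing depth, with p < 0.01 for both richness and Shannon diversity.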